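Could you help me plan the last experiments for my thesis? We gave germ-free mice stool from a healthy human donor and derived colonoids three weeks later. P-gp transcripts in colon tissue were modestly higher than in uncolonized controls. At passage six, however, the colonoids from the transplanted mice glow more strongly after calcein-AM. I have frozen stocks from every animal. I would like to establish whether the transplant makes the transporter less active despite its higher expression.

Your two observations may not conflict at all. The glow depends on esterases converting calcein-AM to calcein, and colonization can raise carboxylesterase expression severalfold alongside a smaller rise in P-gp. Faster conversion can then outweigh stronger pumping. In addition, a standard colonoid has its apical surface inward, so whatever it exports remains within the object you image. Your pictures fit increased, unchanged or decreased P-gp activity.

Thaw the stocks, keep the animals separate, and work through this plan.

1. Measure P-gp and esterase expression, including carboxylesterase 2, in the colonoids themselves. Tissue results may no longer apply after six passages. Compare initial calcein-AM hydrolysis rates in lysates, per unit protein. The esterase explanation is plausible but has not been demonstrated, and this is your check on it. Do not use the rates as correction factors.
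2. Locate P-gp relative to an apical marker such as ezrin. Then culture monolayers on permeable inserts so that you can sample both sides, and verify each group's barrier by electrical resistance or tracer leakage.
3. Switch to rhodamine 123, which fluoresces without enzymatic help. Together with the inserts, this is the change that matters most. Dose either the apical or the basolateral chamber, with vehicle or tariquidar, and sample the opposite chamber over time.
4. Divide the linear transport rate by membrane area and by initial donor concentration to get permeability. Divide the basolateral-to-apical value by the apical-to-basolateral value. Tariquidar should bring this efflux ratio toward one.
5. Compare tariquidar-sensitive efflux between groups, using mice as replicates. If it disagrees with apical P-gp abundance, you then have a discrepancy worth investigating.

Simply adding tariquidar to your present assay is unreliable, because rapid hydrolysis also shrinks the inhibitor response. In the thesis, report the brighter signal, explain that it cannot distinguish dye activation from export, and leave out any suggestion of a less active transporter.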